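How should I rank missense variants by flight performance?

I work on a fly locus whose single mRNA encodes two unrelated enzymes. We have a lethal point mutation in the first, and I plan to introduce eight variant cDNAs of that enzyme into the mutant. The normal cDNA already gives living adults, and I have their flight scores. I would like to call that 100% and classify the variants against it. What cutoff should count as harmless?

A ranking made now could call damaging variants harmless, because your 100% flies may already fly poorly. A point mutation can lower both products of a shared mRNA, however unrelated their functions. Your cDNA replaces only one, and survival may need less of the other than flight does.

Put the reference and all eight variants into a fragment containing both complete coding sequences in their natural arrangement. Use one landing site and a promoter known to rescue.

Your allele might spare the second enzyme, so measure it. Blot independent samples of wild type, mutants and each reference line before the lethal stage. Calculate (enzyme/loading control) ÷ (the same ratio in wild type). A shortage that survives cDNA rescue but disappears with the full fragment means that both products are affected. If there is no shortage, your cDNA series is fine.

Next, compare the reference with background-matched wild type, counting malformed adults before excluding any. Blot the variant lines too, since their substitutions could also lower the partner. Finally, choose an acceptable flight loss beforehand, and pass only variants whose confidence intervals exclude a larger loss.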